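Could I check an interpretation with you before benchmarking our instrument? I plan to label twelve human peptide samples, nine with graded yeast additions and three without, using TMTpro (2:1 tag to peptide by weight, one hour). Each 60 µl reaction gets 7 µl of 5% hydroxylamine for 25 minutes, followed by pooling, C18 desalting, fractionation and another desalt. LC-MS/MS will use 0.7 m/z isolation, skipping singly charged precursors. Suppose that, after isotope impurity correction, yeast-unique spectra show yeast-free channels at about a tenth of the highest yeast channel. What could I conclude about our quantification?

A yeast-unique peptide should give no reporters in the yeast-free channels, so the signal must come either from yeast peptides carrying the wrong tag or from other ions fragmented alongside them.

Wrong tagging would require active reagent to survive until pooling. The quench gives about 0.5% hydroxylamine, roughly 160 mM, which is a large excess over the remaining NHS ester at ordinary peptide loads, and 25 minutes is ample. An hour at a 2:1 ratio should also leave few free amines. Cross-labelling at a tenth of the top channel would require both labelling and quenching to fail substantially, which is unlikely. Residual isotope leakage is similarly too small, since impurities are a few percent before correction and would favour particular neighbouring channels.

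The yeast-free channels do contain the full human digest. Human peptides that co-elute within the isolation window release reporters in all twelve channels. Fractionation and 0.7 m/z isolation reduce this without eliminating it, and skipping singly charged precursors only controls which ions are targeted. Although the background is shared, it is additive and does not cancel in a ratio. Provided human loading is equal, the three yeast-free channels are a fair measure of it and should read about alike.

The reasonable conclusion is that the workflow has ordinary co-isolation interference, amounting to about 10% of the highest channel in these spectra, and that it compresses ratios. With the top channel set to 1, a true half reads about 0.55 and a true tenth about 0.19, so twofold appears as 1.8-fold and tenfold as roughly fivefold. Weak precursors will generally fare worse. The figure describes this sample, separation and acquisition method together, and does not indicate an instrument fault.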